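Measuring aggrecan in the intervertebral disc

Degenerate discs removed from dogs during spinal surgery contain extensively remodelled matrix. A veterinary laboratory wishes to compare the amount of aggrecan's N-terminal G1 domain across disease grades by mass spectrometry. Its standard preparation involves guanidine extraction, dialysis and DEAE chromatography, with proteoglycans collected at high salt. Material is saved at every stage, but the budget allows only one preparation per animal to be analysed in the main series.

Measure total extractable G1 in the unfractionated extract. High-salt collection selects for glycosaminoglycan chains, so G1 that proteases have cut free of them is lost. In aneurysmal aorta, this outweighs the roughly threefold overall proteoglycan enrichment: G1 signal drops, C-terminal G3 tends to climb, and the protein total may barely move. Discs may behave differently, so first run a few paired preparations at equal peptide loading. Divide high-salt intensity by extract intensity separately for each domain. A G1 ratio below one means that purification is costing signal.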